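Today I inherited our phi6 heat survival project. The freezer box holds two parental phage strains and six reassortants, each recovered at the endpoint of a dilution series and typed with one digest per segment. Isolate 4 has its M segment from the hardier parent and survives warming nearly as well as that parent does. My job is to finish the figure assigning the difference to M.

A stock that digests as one genotype can hold both parents' copies of a segment, sometimes plainly visible by Sanger sequencing, and often has mutations besides. Isolate 4's survivors could therefore be a second population that shared its well. Before drawing anything, I will sequence L, M and S from the lysate we tested and from both parents, looking for double peaks and new substitutions. Next I will pick fresh plaques, retype them and repeat the heating. I will credit M if survival tracks it in these subclones and in verified isolates from another cross.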